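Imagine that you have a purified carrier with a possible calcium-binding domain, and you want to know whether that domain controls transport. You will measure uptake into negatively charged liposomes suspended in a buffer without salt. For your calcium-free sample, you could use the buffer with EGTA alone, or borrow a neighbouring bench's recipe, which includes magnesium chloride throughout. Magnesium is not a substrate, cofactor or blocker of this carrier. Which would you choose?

EGTA alone sounds cleaner, but think about what you are comparing. One sample has free divalent cations and the other has essentially none, so you have changed two things at once.

We know this matters for aspartate exchange by human citrin in this sort of membrane and buffer. Chelation can stop uptake, and calcium can bring it back even when the sensor is missing. Magnesium supports full transport too. Perhaps cations keep vesicles intact, or help them stay on the filter, or screen repulsive charge. We do not know, and for your carrier the effect is a possibility to guard against.

Choose the magnesium recipe, for both samples. Begin near 1.5 mM free, since no required amount has been pinned down. With 5 mM EGTA, compare no added calcium against about 6 mM total, giving 1 mM free. Keep pH and free magnesium identical, remembering that EGTA binds some.

If calcium still helps, go higher in magnesium. Call it sensor regulation only when the effect remains and disappears in a working carrier that lacks the domain.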